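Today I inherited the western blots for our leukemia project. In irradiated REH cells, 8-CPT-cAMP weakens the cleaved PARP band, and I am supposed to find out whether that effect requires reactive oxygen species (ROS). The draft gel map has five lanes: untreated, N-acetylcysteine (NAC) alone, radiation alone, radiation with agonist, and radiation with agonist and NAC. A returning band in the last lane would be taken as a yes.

That band could return regardless. NAC plus 8-CPT-cAMP sends even unirradiated REH cells into apoptosis, apparently for reasons unrelated to scavenging, and my NAC-only lane would never reveal it.

I will use 100 μM ascorbate instead, an hour before the agonist. I need eight lanes, covering vehicle, agonist, ascorbate and both, each with and without radiation. If the unirradiated pair gives clearly more cleavage than either compound, I will change scavenger rather than subtract the band. Only with that lane clean and ROS measurably lowered will returning cleavage support ROS dependence.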